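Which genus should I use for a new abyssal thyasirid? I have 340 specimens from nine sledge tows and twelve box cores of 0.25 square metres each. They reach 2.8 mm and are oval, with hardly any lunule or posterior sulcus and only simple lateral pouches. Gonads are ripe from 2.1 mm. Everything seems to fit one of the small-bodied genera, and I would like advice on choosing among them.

First find out whether you have the full-grown form. A rounded outline, faint lunule, shallow sulcus and simple pouches also occur in the young of larger thyasirids, so they could lead you to the wrong genus. Ripeness does not settle this, because growth can continue afterwards. Nor do 340 specimens, because sledges skim and cores cover little ground wherever you use them.

1. List shell lengths for each gear, alongside its penetration, the depth sieved and the area covered.
2. Put most of your effort into borrowing material from trawls that dug in and collected plenty of sediment, including old expeditions to your basin. Look through large thyasirids bearing other names. If you core again, process the lower layers separately.
3. Divide 3 by the total cored area to get the approximate 95% upper density limit for animals you never caught. Your 3 square metres leave room for one large individual per square metre, or more if they cluster. Unsieved sediment is not covered at all.
4. Order the shells by size and graph height/length and width/length against length, noting sculpture, lunule, sulcus and pouch lobes. A trend that continues at 2.8 mm means you cannot treat that shape as final.
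5. Test whether any bigger shells belong with yours using DNA or prodissoconch size and sculpture. If they do, base the placement on the whole series.
6. If no deep, large samples exist, make the genus provisional and state: "Examined shells reach 2.8 mm and are ripe from 2.1 mm. The gear may have missed larger animals, and final size and form are unconfirmed."

Plenty of thyasirids are truly tiny, and the same ceiling in deep hauls would support that for yours. The concern rests on a few field observations, with burial depth, rarity and patchiness all untested as causes.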